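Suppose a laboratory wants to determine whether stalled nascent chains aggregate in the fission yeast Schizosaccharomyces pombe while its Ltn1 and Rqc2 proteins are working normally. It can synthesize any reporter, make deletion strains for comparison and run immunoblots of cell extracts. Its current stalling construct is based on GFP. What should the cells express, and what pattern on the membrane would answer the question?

The design follows from what must happen before an aggregate appears on a blot. These steps are known in budding yeast, so they need checking in fission yeast.

1. The chain must escape disposal. Ltn1 ubiquitylates stalled chains on lysines, marking them for degradation. With Ltn1 present, the reporter should therefore lack lysines.

2. The chain must gain a tail. Rqc2 adds alanine and threonine, producing a smear just above the monomer. A real signal must therefore depend on both stalling and Rqc2.

3. Tailed chains must form detectable aggregates, and this does not follow automatically. In budding yeast, lysine-free GFP stalled at rare arginine codons shows tails but no aggregates in plain extracts. Lysine-free Protein A ZZ on a ribozyme-cleaved mRNA gives both smears, on limited evidence from migration alone. Merely stripping lysines from GFP could thus give an uninformative blank.

4. The cause of that difference is unknown. Protein abundance, stall trigger and tag number are all candidates, so the sensible starting point preserves the entire design. Join three N-terminal HA copies to ZZ, replace every lysine with arginine using host-preferred codons, and keep junctions lysine-free. Add a hammerhead ribozyme and in-frame GFP without an intervening stop.

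5. Aggregates must reach the membrane. They pellet at 16,000 g, so clear for five minutes at 1,000 g, boil in SDS and blot up to the wells. Disregard any discrete full-length fusion, which comes from uncleaved mRNA.

6. Each dependency needs a control. Run lysine-containing and stop-before-stall versions in wild-type and Rqc2-deleted cells. Include an ordinary stalling reporter in Ltn1-deficient budding yeast, and fix extraction or transfer if it shows no aggregates.

A blank would not prove that fission yeast cannot form such aggregates. Adopt the reporter only if it gives a smear near the wells that disappears without Rqc2 in this species.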